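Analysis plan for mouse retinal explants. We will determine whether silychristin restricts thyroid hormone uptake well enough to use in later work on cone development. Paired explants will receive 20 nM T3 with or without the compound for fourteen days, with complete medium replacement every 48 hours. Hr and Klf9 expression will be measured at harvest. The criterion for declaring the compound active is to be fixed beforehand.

Lower expression will not be assumed. In similarly fed human brain organoids, silychristin increases T3-responsive transcripts, conceivably by sparing hormone that controls deplete. Whether retina shares this response will be checked here.

We will assay medium T3 48 hours after the last replacement and calculate loss as 1 − (explant-well T3/tissue-free T3), comparing within pairs. The same explants will provide transcript and viability measurements, because tissue death also reduces consumption. If treated explants remain healthy and remove less T3, we will declare silychristin active even when Hr and Klf9 are unchanged or elevated.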